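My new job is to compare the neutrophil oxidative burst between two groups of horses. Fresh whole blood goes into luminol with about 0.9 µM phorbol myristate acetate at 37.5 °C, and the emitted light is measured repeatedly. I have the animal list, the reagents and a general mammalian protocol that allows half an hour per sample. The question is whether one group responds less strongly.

Half an hour suits mammals whose signal tops out at 10–15 minutes. Under these conditions, I should expect horse blood to keep brightening until roughly 50–60 minutes. Stopping early would understate both peak and total output, and a group that was merely slower would look weaker.

I'll take readings at 5-minute intervals for 90 minutes or more. Because that timing is only a provisional estimate, I'll first check in a few horses that the light actually declines, and lengthen the run if the highest value comes near the end.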